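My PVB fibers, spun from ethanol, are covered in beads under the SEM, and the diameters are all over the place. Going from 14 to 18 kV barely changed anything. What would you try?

Raise the PVB concentration first. Beads that ignore voltage usually mean too little chain entanglement. Try two, four and six percentage points above your current level at 14 kV and 15 cm. Many grades spin well around 8 to 14 wt%.

If beads remain, watch the tip:

- If the droplet swells or drips, halve the flow.
- If a skin forms and the jet pulses, replace 10 to 20% of the ethanol with butanol to slow drying.
- If the jet is steady, add about 0.05 wt% lithium chloride to increase stretching.

Keep humidity below about 50%, and screen samples on glass slides under an optical microscope before booking the SEM. If nothing works, move to a higher molecular weight grade.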